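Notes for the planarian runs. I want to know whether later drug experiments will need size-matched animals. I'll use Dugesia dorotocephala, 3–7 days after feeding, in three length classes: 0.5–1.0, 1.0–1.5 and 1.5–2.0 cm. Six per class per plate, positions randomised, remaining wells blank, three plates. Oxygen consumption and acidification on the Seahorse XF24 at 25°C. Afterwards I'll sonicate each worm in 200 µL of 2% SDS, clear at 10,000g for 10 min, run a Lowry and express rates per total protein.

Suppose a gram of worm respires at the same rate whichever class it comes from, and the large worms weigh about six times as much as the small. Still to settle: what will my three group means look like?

Let's start with the ratio. A large worm consumes six times as much oxygen as a small one, so if we also measure six times as much protein, size cancels. We need to see whether any step breaks that proportionality.

First we sonicate and spin. Could the fixed SDS volume leave more of a large worm in the pellet? We have 4 mg of SDS, and a worm of roughly 5–10 mg contains roughly 0.5–1.5 mg of protein. At about 1.4 mg of SDS bound per milligram of protein, we have enough. We should clear at room temperature so the detergent stays dissolved.

Next we run the Lowry, which tolerates SDS well after dilution. The largest lysates could contain several milligrams per millilitre, so we dilute into the standard range as usual and match the SDS in the standards.

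We also extract body pigment, which could absorb light or reduce the Folin reagent. If pigment follows surface area, small worms carry roughly 1.8 times as much per gram. Even if it supplied a tenth of their apparent protein, the bias between classes would be only about 5%. It would have to rival the protein signal to create a large trend, which is unlikely at 750 nm.

We should therefore see three approximately equal means for oxygen consumption per protein, although raw rates differ about sixfold. On your assumption, baseline respiration gives us no reason for strict size matching across this range. Acidification needs its own comparison, since equal respiration does not guarantee equal acid output.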